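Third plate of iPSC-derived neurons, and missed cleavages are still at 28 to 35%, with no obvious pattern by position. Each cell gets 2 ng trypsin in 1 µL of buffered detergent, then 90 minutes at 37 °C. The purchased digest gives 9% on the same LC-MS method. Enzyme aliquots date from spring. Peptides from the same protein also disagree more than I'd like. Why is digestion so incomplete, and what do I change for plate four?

My best bet is too little active trypsin. At 2 ng/µL for 90 minutes you have little margin, and the aliquots may have weakened. The purchased digest largely clears the LC-MS, and variable cleavage would also explain your disagreeing peptides.

In order of likelihood, I would address these causes:

1. The enzyme is weak or too dilute. Use fresh trypsin/Lys-C at 10 ng/µL, since Lys-C helps at stubborn lysines. Store single-use aliquots at −80 °C, and dilute into cold buffer just before dispensing.
2. The incubation is too short. Extend it to two hours, tightly sealed or humidified. Check the final volume, although the lack of edge effects argues against evaporation.
3. The buffer is inhibiting digestion. Make fresh 100 mM TEAB, pH 8.5, with 0.2% DDM. Check the complete mix's pH, because enzyme stocks are often acidic.

Before committing plate four, compare old and fresh trypsin at 2 and 10 ng/µL, alongside the new mix, with about six cells each. If fresh wins at equal dose, discard the spring aliquots. If only dose matters, concentration was limiting. Choose the lowest dose that gets you below roughly 15 to 20%, since extra enzyme adds autolysis peaks.

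If everything stays high, suspect poor lysis. Heat the cells in enzyme-free buffer at 70 °C for ten minutes, cool, add enzyme and digest for four hours.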